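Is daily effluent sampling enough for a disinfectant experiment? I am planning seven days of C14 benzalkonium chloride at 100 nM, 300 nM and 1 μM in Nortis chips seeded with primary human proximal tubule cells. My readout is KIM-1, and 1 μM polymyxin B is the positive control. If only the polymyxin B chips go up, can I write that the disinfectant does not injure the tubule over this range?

No. In this system, expect about 100 nM of that compound to increase cell death over a week, although even 1 μM can give no clear KIM-1 rise. Polymyxin B can respond perfectly well at the same time, so it cannot vouch for your negative.

Look at the cells in every chip you sample, including vehicle. At the endpoint, perfuse the lumen with 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 in PBS with calcium and magnesium, at 5 μL/min for 20 minutes. Incubate for 10 minutes at 37 °C, then count three or more random regions per tubule. Calculate viability for each chip as 100 × (nuclei − dead cells) / nuclei, and check total nuclei against vehicle to catch detachment.

Benzalkonium can be undetectable in effluent, so run LC–MS/MS for parent and metabolites on both inlet and outlet samples, and include a chip without cells to estimate device losses. If cells die or disappear while KIM-1 stays flat, spike KIM-1 into effluent to test recovery, and report injury on the strength of the counts.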